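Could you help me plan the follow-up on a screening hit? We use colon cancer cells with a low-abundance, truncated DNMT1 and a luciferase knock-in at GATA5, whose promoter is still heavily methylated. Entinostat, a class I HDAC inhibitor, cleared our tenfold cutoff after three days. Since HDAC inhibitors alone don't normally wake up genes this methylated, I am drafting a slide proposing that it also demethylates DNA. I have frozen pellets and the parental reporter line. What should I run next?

Bisulfite-sequence the promoter from treated and vehicle pellets before claiming demethylation. I expect no change. In cells like yours, HDAC inhibition alone can lift a methylated reporter tenfold or more, probably because the residual DNMT1 maintains methylation but is a poor scaffold for repressors.

Then titrate entinostat for 72 hours in both lines, normalizing each to its own vehicle. That comparison matters because this behavior is known from just one allele and cell background. Unchanged methylation with a much weaker parental response would support retitling your slide "chromatin-mediated derepression."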